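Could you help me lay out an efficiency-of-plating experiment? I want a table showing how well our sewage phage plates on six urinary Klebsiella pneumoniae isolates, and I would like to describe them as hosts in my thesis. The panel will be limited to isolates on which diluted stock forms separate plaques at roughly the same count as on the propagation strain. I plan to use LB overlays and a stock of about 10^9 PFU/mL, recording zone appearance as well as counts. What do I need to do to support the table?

Ordinary plaque assays will support both the table and the word "host". Plates leave host status open when an isolate gives an opaque zone but no plaques on dilution, because some clinical K. pneumoniae of that kind amplify phage in broth. Your panel admits only isolates with plaque counts near those on the propagation strain. Such counts already show that the bulk of your stock replicates on them, so you can work entirely on agar.

1. Grow the six isolates and the propagation strain in LB to the same stage of exponential growth.
2. Make one tenfold dilution series of the stock and use it for all seven strains that day. With your titre, plating 0.1 mL of the 10^-5, 10^-6 and 10^-7 dilutions should bracket the countable range.
3. Mix each portion with cells and soft agar, and pour it over an LB plate. Keep the cell volume, agar concentration and overlay volume constant, and include a lawn of each strain without phage.
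4. Incubate everything together overnight at 37 °C, then count plates with about 30 to 300 plaques.
5. Calculate the titre in PFU/mL as plaques divided by the product of the volume plated in mL and the dilution. For this calculation, a millionfold dilution is 10^-6.
6. Divide each isolate's titre by that day's titre on the propagation strain to obtain the efficiency of plating.
7. Repeat on three days with fresh cultures and dilutions, and report the mean and spread.

Describe zone and plaque appearance in a separate column, and let the counts carry the conclusion. Any claim that the phage suppresses growth would need killing curves, but your table makes no such claim. Run the overlays as planned and list the six isolates as hosts with their plating efficiencies.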